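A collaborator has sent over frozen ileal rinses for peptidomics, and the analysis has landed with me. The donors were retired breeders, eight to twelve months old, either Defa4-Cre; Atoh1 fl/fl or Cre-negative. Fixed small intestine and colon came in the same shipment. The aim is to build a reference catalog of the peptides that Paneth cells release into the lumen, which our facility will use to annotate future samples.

Normally I would label everything missing from the mutants as Paneth-derived, but that could fill the catalog with goblet and enteroendocrine products. As these mice age, secretory loss can broaden across the small intestine, leaving the colon intact. Since the timing is poorly established, I will stain each donor's ileum for MUC2, chromogranin A, and lysozyme and count against controls of similar age. Colon will verify the first two stains. If the loss is broad, I will label the peptides secretory-lineage-dependent and seek validated young donors for Paneth assignments.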